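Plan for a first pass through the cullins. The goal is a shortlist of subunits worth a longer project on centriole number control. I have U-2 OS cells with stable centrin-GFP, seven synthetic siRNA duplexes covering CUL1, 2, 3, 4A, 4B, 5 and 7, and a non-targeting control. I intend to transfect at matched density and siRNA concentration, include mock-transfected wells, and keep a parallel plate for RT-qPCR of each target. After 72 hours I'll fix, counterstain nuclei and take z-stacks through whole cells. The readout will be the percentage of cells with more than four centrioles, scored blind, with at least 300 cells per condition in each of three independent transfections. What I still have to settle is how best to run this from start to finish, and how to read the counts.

A non-targeting duplex controls for transfection but does not share each siRNA's off-targets. A CUL5 hit, like any other, could therefore be sequence-specific, even with good knockdown by RT-qPCR. This is a realistic source of false leads, but tolerable in a shortlist that will be confirmed.

Cullin depletion also changes cell cycling. Simple G2 enrichment should not cross the threshold, since normal G2 cells have four centrioles. Prolonged arrest or failed cytokinesis can, however, and centrin aggregates can mimic extra centrioles. These possibilities chiefly affect how a hit is followed up.

The plan is suitable as a first pass. Keep cells subconfluent, use the lowest effective siRNA concentration, check for roughly 70% knockdown or better, and image with identical settings. Record cell number, nuclear size and multinucleation alongside the counts. Compare each condition with its own transfection's non-targeting control, using mock wells to reveal transfection stress. With 300 cells and a baseline near 5%, sampling error is roughly 1.3 percentage points, so a consistent doubling or tripling merits shortlisting. Confirm hits with independent duplexes or rescue, a second centriole marker such as CP110, and a cell-cycle profile. Negatives remain inconclusive where protein persists or CUL4A and CUL4B compensate for each other.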